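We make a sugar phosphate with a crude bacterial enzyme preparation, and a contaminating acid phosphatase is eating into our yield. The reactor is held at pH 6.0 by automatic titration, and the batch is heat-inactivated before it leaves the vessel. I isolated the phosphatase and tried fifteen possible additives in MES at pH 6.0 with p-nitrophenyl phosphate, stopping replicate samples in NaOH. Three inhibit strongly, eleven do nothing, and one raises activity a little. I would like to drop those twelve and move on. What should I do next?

Drop the twelve and develop the three inhibitors, provided their effects stand clear of your control scatter.

I would hesitate if the phosphatase had to be blocked at some other pH, or if you were collecting ligands for unspecified uses. Compounds that appear useless or stimulatory in acid can inhibit around pH 8, and a single acidic screen would then reject them wrongly. Your titrator holds the reaction at 6.0, though, and the enzyme is dead before any downstream step. You have already screened under the only pH condition that affects your yield.

Stay at pH 6.0 and measure a dose series for each hit. Use linear time courses, subtract enzyme-free blanks, and calculate percentage inhibition as 100 × (1 − rate with additive / rate with vehicle). Then repeat with your sugar phosphate at its process concentration, since abundant product could outcompete a competitive inhibitor. Check that each additive spares the enzyme doing the synthesis and can be removed afterwards. Finally, run small batches with and without the best candidate, and choose on recovered yield.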